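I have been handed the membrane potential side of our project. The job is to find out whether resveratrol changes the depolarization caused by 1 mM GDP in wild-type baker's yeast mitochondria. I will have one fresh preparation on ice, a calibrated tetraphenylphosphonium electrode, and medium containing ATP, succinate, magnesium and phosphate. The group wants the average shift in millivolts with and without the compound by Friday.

I must record an untreated GDP trace first and keep it out of both averages. That depolarization can be roughly 20 mV, whereas later ones hold near 4 mV, and no ordering can share one large value fairly between groups.

After 15–30 minutes, I will repeat vehicle until two consecutive shifts from baseline match within the electrode's repeatability. With evidence from only one laboratory and strain, I need to see that plateau myself. Then I can compare resveratrol and vehicle in balanced order, recheck vehicle last, and report the opening trace separately.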